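Point mutants are used to ask whether binding RNA caps slows influenza polymerase inside the nucleus. One mutant loses cap binding, assembles properly and speeds up, which looks decisive. However, it also loses association with a host enzyme, and that probably contributes to its speed. A cap-binding mutant that keeps the association moves normally.

In general, a variant can pass routine quality checks and still carry a second defect, whose consequences are assigned to the first.

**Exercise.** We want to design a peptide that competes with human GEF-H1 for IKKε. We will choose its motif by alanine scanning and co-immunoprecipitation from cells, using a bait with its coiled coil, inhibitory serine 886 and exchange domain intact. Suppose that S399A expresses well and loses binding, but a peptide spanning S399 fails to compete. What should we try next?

**Solution.** Peptides fail for many reasons, but this one was chosen on the word of a single defective mutant. Such a mutant reports everything that the change disturbs, near or far. Good expression, like proper polymerase assembly, excludes only one kind of trouble.

The hidden defect here is increased phosphorylation at S886, through which S399A shuts off IKKε binding. The scan therefore overrates S399, and ordering longer peptides could waste months on an unproven docking site.

Return to the map first. Instead of simply swapping mutants, as with the polymerase, rebuild every hit on an S886A background. Run these beside the singles, wild type and S886A alone. Probe precipitates for bait, IKKε and phospho-S886, normalise to bait, and measure each double against S886A. Expect S399A/S886A to bind, which shows that the serine is dispensable, though its neighbours may matter. Give priority to motifs whose mutants fold properly yet fail on both backgrounds.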